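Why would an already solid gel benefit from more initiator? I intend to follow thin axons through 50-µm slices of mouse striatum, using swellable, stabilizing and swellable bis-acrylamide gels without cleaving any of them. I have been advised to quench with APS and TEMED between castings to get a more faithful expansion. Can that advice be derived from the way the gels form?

Partly. The treatment does improve fidelity in mouse brain, as judged at the bench without a quantified comparison, but the reason is unsettled.

Start with the cross-linker, which has two vinyl groups. When both react, it bridges chains. When only one reacts, the other hangs from the network, where no rinse can remove it. Now polymerize fresh monomer inside that gel. The hanging groups can join the new chains, so the old gel is not the inert scaffold that direct recasting assumes.

Networks tied together in this way could restrain each other during swelling, and supplying radicals without monomer would use up the attachment points beforehand. The rival explanation is that warm persulfate and extra washing loosen the gel or remaining tissue. Both lead to the same procedure.

Gently agitate your expanded first gel in 0.2% APS and 0.2% TEMED in ultrapure water for 2.5 hours at 37 °C. Wash in water for 30 minutes at 37 °C, then at room temperature. Cast and wash the stabilizing gel, and repeat the treatment and washes before the final casting.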